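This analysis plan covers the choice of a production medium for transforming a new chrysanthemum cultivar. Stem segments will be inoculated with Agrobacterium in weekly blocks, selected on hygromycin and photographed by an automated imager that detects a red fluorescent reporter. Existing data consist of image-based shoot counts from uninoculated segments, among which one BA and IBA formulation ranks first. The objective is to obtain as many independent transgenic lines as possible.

Rank media afresh on inoculated segments under hygromycin, treating auxin identity and dose as separate factors. The existing ranking may not carry over to infected, selected cells, and an IBA series alone cannot reveal a need for another auxin. Within blocks, randomize plates to IAA or IBA at 0.1 mg/L intervals from 0.1 to 0.5, crossed with BA dose. Maintain assignments from preculture through shoot formation. The endpoint is independent red-fluorescent shoots per inoculated segment, excluding callus. Because counts will probably be small, retest the leading dose and its neighbors before adopting it.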